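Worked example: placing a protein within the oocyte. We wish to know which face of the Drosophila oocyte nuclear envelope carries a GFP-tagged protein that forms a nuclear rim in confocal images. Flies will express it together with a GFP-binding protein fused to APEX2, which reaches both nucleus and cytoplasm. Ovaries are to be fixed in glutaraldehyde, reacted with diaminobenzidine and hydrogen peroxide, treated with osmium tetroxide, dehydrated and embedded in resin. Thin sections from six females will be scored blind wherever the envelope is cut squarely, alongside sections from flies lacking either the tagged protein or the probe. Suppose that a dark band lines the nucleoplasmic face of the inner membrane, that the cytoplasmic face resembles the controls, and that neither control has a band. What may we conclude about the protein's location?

The two controls show that the band requires both the tagged protein and the probe, which excludes endogenous peroxidase, ordinary osmium contrast and the probe's own affinity for the envelope. A wrong assignment would therefore have to arise from something that happens only when both components are present.

One candidate is movement of the reaction product. Oxidised diaminobenzidine can spread before settling, and neither control would reveal this. However, it polymerises rapidly into an insoluble deposit, is restrained by the glutaraldehyde-crosslinked surroundings, and crosses membranes poorly. To reverse the assignment, product made on the cytoplasmic face would have to pass two membranes and a lumen of roughly 30 to 50 nm, or funnel through the pores, while leaving no excess at its source. Spreading would instead give a deposit darkest near the enzyme, or patches around pores. It may thicken the band, but it cannot plausibly explain this one-sided pattern.

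A second candidate is selective access. A probe confined to the nucleus would label only the inner face even if the protein occupied both. Here it reaches both compartments, so the unstained cytoplasmic face is informative. A small pool below detection, or a tag enclosed in the envelope lumen, could still be missed, but neither would account for the band observed.

Finally, probe binding in the living oocyte might relocate the protein. It would have to transfer most of the detectable pool across the envelope and retain it there, which is unlikely for a small soluble binder with no envelope anchor of its own.

The supported conclusion is that the detectable tagged protein lies at the nucleoplasmic face of the inner nuclear membrane, with its GFP accessible from the nucleus. The staining does not distinguish an integral membrane protein from one associated with the lamina, and strictly it locates the tagged construct rather than the native protein.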